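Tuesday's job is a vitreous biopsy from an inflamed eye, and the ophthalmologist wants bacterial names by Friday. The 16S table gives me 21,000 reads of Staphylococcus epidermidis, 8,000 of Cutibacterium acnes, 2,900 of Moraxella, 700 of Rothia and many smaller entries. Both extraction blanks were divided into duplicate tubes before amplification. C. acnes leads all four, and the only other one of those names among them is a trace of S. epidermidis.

If I subtracted the blanks, I would lose my strongest signal and keep Rothia. Yet Rothia's absence there proves little. Scarce reagent templates, around a single copy per tube or less, turn up by lottery.

What I can lean on is C. acnes, which dominates independently amplified blanks. Among each blank's top five contaminants, I must find the one most abundant in the biopsy. Provided the staphylococcal trace falls outside those lists, that is C. acnes at 8,000 reads. One fifth of that is 1,600.

So S. epidermidis, above 8,000, goes in despite the trace. Moraxella is between 1,600 and 8,000 and absent from every blank, so it earns "likely present". Rothia and the smaller entries go unreported.

Had the blanks shared no leader, a low-load biopsy would have needed several PCRs, and I would have named only consistent finds that the controls couldn't explain.

I must add that a true C. acnes infection cannot be resolved this way, and that contamination during collection or from neighbouring samples remains possible.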